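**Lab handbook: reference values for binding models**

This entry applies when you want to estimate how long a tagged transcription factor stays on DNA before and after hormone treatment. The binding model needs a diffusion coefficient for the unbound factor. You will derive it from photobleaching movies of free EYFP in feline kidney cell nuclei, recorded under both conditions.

The usual shortcut, a one-component, instant-bleach formula, can pass a misleading speed change into your binding times.

1. Simulate the actual bleach timing and nuclear outlines, because EYFP moves during bleaching.
2. Check one-component residuals in each condition, because labs differ on whether one suffices.
3. Add a second component only if it removes a repeatable misfit. A small slow pool, if present, lowers a single coefficient, though hindered diffusion can look alike.
4. Compare fast coefficients and slow fractions separately, since either can alter recovery. Base your reference on the fast or sole coefficient.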